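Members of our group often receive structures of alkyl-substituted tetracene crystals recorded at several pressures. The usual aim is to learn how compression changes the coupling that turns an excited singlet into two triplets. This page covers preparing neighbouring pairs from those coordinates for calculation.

1. Inspect intact pairs at every pressure, because compression may push chains over a neighbour's π core. In perylenediimides, such chains can roughly double a coupling, or reduce it, with excitation energies almost unchanged.
2. Keep chains through the contacting atoms, at least to ethyl, in their crystal positions. Hydrogen and methyl can agree simply because both miss the contact.
3. Compare each affected coupling with the untrimmed pair's at one affordable level, lengthening caps until they match, because perylenediimide experience may not transfer.
4. Report only trends clearly exceeding the remaining discrepancy, since smaller ones may be artefacts.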